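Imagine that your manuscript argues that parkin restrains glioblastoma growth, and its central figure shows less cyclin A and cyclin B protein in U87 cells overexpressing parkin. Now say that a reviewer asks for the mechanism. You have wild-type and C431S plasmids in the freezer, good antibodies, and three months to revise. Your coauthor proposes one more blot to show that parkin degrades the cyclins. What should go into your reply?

The standard reply shows the cyclins returning with C431S and calls that degradation, but in these cells the mutation also impairs parkin's repression of both cyclin genes. Your bands could return because their messages do.

So put mRNA beside protein for vector, wild type and mutant. When the mutant represses less, change where parkin is. Keep the cysteine, put a nuclear export signal on the N terminus, and make stable lentiviral lines. Show the move toward the cytosol by microscopy and fractionation.

Now, here is the control your reviewer will look for. That fusion is far less abundant than wild type, and having less parkin could itself cost you repression. Titrate wild type down to the same level and see that it still represses before you credit location.

Expect the fusion to spare both transcripts and cyclin A protein while still lowering cyclin B protein. Plan the revision accordingly. For cyclin A, test promoter occupancy and a reporter lacking the binding site. For cyclin B, measure ubiquitination and half-life before you write the word "degrades."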